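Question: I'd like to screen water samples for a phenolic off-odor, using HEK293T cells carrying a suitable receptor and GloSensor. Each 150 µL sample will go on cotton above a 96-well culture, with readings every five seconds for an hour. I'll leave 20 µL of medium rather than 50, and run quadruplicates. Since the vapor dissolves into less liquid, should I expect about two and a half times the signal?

Best answer: That arithmetic treats the liquid purely as a diluent, although it is also the environment in which the measurement gets made. Concentrating an analyte pays off only if the thing sensing it stays equally capable. Strip away its working conditions, and you may lose more in responsiveness than you gain in dose.

Your sensing element is a cell layer that must keep making cAMP and light for an hour. Less medium probably exposes it to drying and osmotic stress, or leaves it short of substrate, though nobody has separated these explanations. Theory won't tell you which side wins, but in practice the loss does. Faintly tainted water could slip below your threshold and be passed as clean.

Expect about one third of the 50 µL peak at 20 µL. Thinning weakens this assay, even though transport arguments point the other way. After loading, leave 50 µL, about 1.6 mm deep, in samples, standards and blanks alike. Position a 7 mm cotton ball clear of the liquid, and equilibrate in the reader for 20 minutes before adding samples. If you need more sensitivity, explore upward in 10 µL steps while the cotton stays clear, since the optimum may be higher, and then fix one volume for the whole screen.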